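A plant biologist would assume that two or three days with Agrobacterium is enough to transfer genes. Impatiens bud clusters treated that way look almost untransformable, yet six days works, for reasons unknown.

A biochemist likewise expects heme binding to show promptly as an absorbance peak. A TANGO2-family protein can take hours, possibly because it prefers reduced heme to the oxidised form supplied. In both cases, a timetable made for quick responders turns "not yet" into "no".

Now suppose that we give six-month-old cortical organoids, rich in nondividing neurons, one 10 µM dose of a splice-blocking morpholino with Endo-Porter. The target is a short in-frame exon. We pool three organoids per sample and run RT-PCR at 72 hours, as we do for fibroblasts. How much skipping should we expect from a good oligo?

Notice that we look only once, at a time inherited from a different material, and at any single moment a slow response can resemble an absent one. The organoid stands where the buds and the protein stood, and the gel is our early scan. I would suspect a faint skipped band, which could make us discard a good oligo.

My grounds are the limited evidence from mature retinal organoids. There, skipping after one such dose builds to about a third of transcripts by week four, and weekly dosing takes it past half. Cortical tissue may differ, so check. Compare single and weekly 10 µM doses, harvesting weekly for at least four weeks beside age-matched organoids given control oligo. A slow response should show as a climbing curve. Add time and doses before concentration, which in retinal organoids becomes toxic from about 25 µM.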